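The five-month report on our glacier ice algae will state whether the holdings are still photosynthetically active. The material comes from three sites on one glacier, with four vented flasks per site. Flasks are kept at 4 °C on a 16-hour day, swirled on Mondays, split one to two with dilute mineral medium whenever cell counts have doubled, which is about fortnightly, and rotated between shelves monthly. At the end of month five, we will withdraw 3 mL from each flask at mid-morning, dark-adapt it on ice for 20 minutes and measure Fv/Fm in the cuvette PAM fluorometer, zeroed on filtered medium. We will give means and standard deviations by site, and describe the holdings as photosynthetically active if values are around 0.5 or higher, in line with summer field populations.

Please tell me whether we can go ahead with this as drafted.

My first question on reading this was whether the fluorescence would really come from the ice algae. Mineral medium and long days also suit small green algae carried in from the glacier, and a cuvette reading pools every chlorophyll-bearing cell. However, the flasks are counted regularly, ice algae are large and distinctive, and a takeover would be hard to miss during counting. Fortnightly doubling is also plausible for these slow growers at 4 °C. I think a hidden replacement is unlikely, and the claim concerns the activity of the holdings, with no promise of purity.

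The cells' dark phenolic pigments absorb some of the measuring light and emitted fluorescence, but this reduces minimum and maximum fluorescence in much the same proportion, so it should largely cancel in the ratio. Background from the medium is handled by the blank. Ice slows the relaxation of quenching as well as keeping the sample cold, so 20 minutes may leave Fv/Fm slightly underestimated. The step from 4 °C is small, though, and that error would work against a finding of activity. Settling in the cuvette should matter little over a single saturating pulse.

I also wondered whether the signal could be a remnant of the original field material. Five months of fortnightly splits amounts to about ten doublings, or a thousandfold dilution, so nearly everything measured will have grown in the flasks. Sustained growth with no added organic carbon is itself good evidence of photosynthesis. Differences in time since splitting may add scatter, but this would matter mainly for ranking sites, which the report does not attempt.

I am comfortable with this going ahead as drafted. The measurement suits the modest claim, and a threshold of around 0.5 is reasonable for it.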